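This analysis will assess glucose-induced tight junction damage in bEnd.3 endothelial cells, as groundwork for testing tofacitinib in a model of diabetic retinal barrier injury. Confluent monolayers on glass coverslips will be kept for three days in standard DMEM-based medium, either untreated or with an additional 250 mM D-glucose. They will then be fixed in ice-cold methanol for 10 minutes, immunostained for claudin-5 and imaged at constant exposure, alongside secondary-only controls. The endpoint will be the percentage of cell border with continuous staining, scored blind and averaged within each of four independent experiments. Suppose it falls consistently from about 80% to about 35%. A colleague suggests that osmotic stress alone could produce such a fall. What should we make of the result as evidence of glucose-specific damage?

The added glucose dissolves completely, and the cells can consume only a small share in three days. Most remains in the medium, raising osmolarity from roughly 330 to 580 mOsm/L. Some enters through GLUT1, which may ease the gradient, but the cells still face abrupt shrinkage and prolonged adaptation. Hyperosmotic stress of this size can readily pull endothelial junctions apart.

Claudin-5 starts at the cell borders. Under that stress it can be internalised, degraded, separated into fragments as neighbours retract, or lost with detached cells during washing. Each route can reduce continuous staining, and none requires glucose metabolism. The final percentage cannot distinguish these routes from glucose-specific injury.

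Methanol fixation and staining could lose some remaining signal, but both groups are processed alike, and 80% continuity in controls shows that the method preserves junctions. Processing is therefore unlikely to explain a 45-point fall.

The colleague is right: the disruption is credible, but osmotic stress could account for all of it, so it does not establish glucose-specific damage. Repeat with 250 mM mannitol or L-glucose, confirming matched osmolality and checking viability and cell density. Substantial disruption is likely in that control too, and only damage beyond it would support a glucose-specific effect. Before testing tofacitinib, also compare about 25 to 30 mM total glucose with an osmotically matched 5.5 mM control, since the proposed dose far exceeds diabetic levels. Standard DMEM often already contains 25 mM, so the cells may first need adapting to low glucose.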